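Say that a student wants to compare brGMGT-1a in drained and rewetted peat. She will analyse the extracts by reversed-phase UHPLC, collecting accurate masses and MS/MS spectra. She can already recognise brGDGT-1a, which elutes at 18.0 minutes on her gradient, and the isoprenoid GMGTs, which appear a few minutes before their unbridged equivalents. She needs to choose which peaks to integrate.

Question 1. Where should she look first?

She should examine m/z 1019.994, within about 3 ppm, between 18.0 and 19.0 minutes. The bridged branched compound can run in the opposite order to the isoprenoids, so borrowing their pattern risks searching minutes too early. In marine particulate extracts on one reversed-phase method, it forms a pair of peaks some 0.4 and 0.7 minutes after brGDGT-1a. That position has not been established for peat, so she should go on to read the full trace.

Question 2. Does a peak of the correct mass at 18.4 minutes settle the identity?

No. The single-ring lipid brGDGT-1b has exactly the same formula. She must compare the MS/MS spectrum of every candidate with published spectra of the two compounds.

Question 3. What should she integrate?

She should integrate the peaks whose spectra match brGMGT-1a, wherever they elute, including both halves of a pair if both qualify. If none matches clearly, she should inject an extract known to contain the lipid and use its retention time to re-examine her peat samples.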